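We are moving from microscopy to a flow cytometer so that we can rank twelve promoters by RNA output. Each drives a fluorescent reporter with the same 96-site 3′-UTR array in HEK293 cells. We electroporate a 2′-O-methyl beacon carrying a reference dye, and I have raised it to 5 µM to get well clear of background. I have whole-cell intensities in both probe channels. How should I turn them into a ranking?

Settle the loading concentration before ranking anything. Whatever instrument reads them, these probes can push up their target's RNA and protein at a few micromolar, so your values may partly reflect the labeling. This depends on the line, and I cannot predict it for yours.

1. Take a weak and a strong promoter through 0.05-5 µM, including a mock electroporation. Assay RNA by RT-qPCR and reporter protein by cytometry at your acquisition time and at 24 hours. Reject doses that move either away from mock.
2. Image aliquots fixed at 5 hours with single-molecule FISH, and see where the proportion of FISH spots found by the beacon saturates. This tests detection only and cannot replace step 1.
3. Rerun the panel within 5 hours of loading, at the lowest saturating dose you have not rejected. Expect something near 0.4-0.8 µM.
4. Subtract autofluorescence, then calculate signal = beacon reporter dye − (reference dye × R). R is the reporter-to-reference ratio of unbound probe at matching settings.

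This signal is only semiquantitative, so confirm the order with spot counts.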